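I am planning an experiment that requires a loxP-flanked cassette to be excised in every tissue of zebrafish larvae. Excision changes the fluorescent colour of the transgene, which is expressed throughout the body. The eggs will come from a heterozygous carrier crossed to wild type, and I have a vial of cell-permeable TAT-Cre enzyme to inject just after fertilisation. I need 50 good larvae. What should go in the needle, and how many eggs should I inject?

Load the enzyme at 1 µg/µL and deliver 1 nL into the single cell, giving 1 ng. Check the mass concentration of your lot, and dilute it in ice-cold ultrapure water on the day.

Getting enough in matters most. The 50–100 pg customary for mRNA produces no visible recombination with protein, probably because there is no continuing translation to renew it. Even 0.5 ng leaves most larvae mosaic. If your calibration is uncertain, lean towards 2 ng. Heavy losses are expected at 10 ng, although where toxicity begins below that is unknown.

Carriers needed equals larvae wanted divided by the fraction that are both healthy and completely converted, which is about 0.65. That makes 77 carriers, or 100 with a margin. Only half your eggs are carriers, so inject 200.

On day four, compare them with uninjected and mock-injected siblings, accepting only larvae with uniform new colour and none of the old. If they are healthy but patchy, double the dose. Lots and loci may differ, so try 0.5, 1, 2 and 5 ng if eggs allow.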